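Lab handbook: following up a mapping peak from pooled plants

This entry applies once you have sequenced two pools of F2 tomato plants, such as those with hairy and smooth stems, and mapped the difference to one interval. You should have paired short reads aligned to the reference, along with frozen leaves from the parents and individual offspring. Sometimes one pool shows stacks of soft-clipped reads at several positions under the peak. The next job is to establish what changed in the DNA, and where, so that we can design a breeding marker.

Do not join the stacks into a rearrangement. Reads from DNA absent from the reference can align to a short matching repeat at an intact site. They clip where the match ends and come only from carriers, so they look like a real breakpoint. Steps 3 and 5 matter most.

1. List every stack in the interval, with mate and supplementary alignment positions. Call each a candidate site, because sharpness and pool specificity do not establish location.

2. Search the aligned and clipped portions against the genome. Short anchors, a shared repeat or tails with no match suggest misplaced reads.

3. Amplify across every site by long-range PCR and sequence the products with long reads. Use individual homozygotes of both types, because a shorter allele can outcompete a longer one in a pool or heterozygote. Place primers in cleanly aligned flanks and allow for products far longer than predicted. A site where carriers match the reference is probably intact.

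4. Build a consensus of the recovered allele, correct it with short reads and splice it into the reference where its flanks belong. Adjust the junctions until carrier reads cross unclipped. This gives stray reads their proper destination.

5. Remap both pools and revisit every original site. All stacks, including distant ones, should vanish if this allele explains them, and noncarriers should now show a deletion. A surviving stack suggests an assembly error or another variant.

6. Sequence individual offspring and genotype them from depth and junction reads, since pools can hide alleles of intermediate length. Fit genotype as a covariate to see whether it absorbs the association. Causality still requires functional tests.

7. Examine wild relatives before naming the event, because the reference may have lost ancestral sequence.

Record unverified sites only as places where trait-associated clipped reads map. Many will be real breakpoints, and how often they mislead is not established. Long reads already spanning the variant from unique flanks largely remove the concern.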